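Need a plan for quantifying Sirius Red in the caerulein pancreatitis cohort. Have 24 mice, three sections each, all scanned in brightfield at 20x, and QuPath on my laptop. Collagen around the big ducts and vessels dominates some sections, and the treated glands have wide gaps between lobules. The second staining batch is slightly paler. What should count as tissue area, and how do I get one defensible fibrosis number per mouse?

Report Sirius Red-positive area as a percentage of pancreatic tissue area, excluding empty gaps so that oedema doesn't dilute the treated values. Keep lobules and stained septa, since interlobular collagen is part of the fibrosis. Exclude lumens, fat, lymph nodes and folds, plus large ducts and vessels with their collagen cuffs. Fix that size cutoff beforehand, for example 100 µm diameter, and annotate blind.

In QuPath, make tissue annotations with a thresholder at about 2 to 4 µm per pixel, then subtract your exclusions. Set red and yellow stain vectors and threshold the deconvolved red channel at 0.5 to 1 µm per pixel. Check overlays on control and treated sections before scripting the whole project.

Estimate vectors separately for each batch. If the paler one still loses fibres, set one threshold per batch, matched on vessel collagen in controls, and include batch in the analysis. If batch coincides with treatment, restain spare sections together, because adjustment can't separate the two.

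For each mouse, divide summed red area by summed tissue area across its three sections, giving 24 values. Rerun with ducts and vessels included to show whether your exclusions change the conclusion.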